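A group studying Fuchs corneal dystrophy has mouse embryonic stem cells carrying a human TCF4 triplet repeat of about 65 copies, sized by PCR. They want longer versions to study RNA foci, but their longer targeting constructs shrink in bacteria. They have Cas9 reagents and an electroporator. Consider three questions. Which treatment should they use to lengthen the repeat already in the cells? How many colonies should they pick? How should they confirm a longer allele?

**Which treatment?** At the TCF4 and FXN triplet repeats, an adjacent double-strand break occasionally adds copies, whereas nicking has given no detectable gains. A nickase spares the flanks, but its success at C9orf72 does not predict success here. Choose one guide cutting unique sequence about 15 bp from the tract. Electroporate two million cells with 120 pmol of wild-type Cas9 precomplexed with 230 pmol of guide, without donor or selection.

**How many colonies?** Expect a few percent to expand, so pick 200–300 on day ten. A 95% chance of at least one expansion requires ln(0.05)/ln(1−p) colonies, about 100 when the frequency p is 3%. The evidence is thin and results differ between labs, so check p on the first plate against untreated subclones.

**How should they confirm it?** Run PCR across the repeat beside parental DNA, never counting a missing band as a gain. Verify length, purity and mosaicism with long reads. Sequence both flanks for small indels, and keep cut but unexpanded siblings as controls.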